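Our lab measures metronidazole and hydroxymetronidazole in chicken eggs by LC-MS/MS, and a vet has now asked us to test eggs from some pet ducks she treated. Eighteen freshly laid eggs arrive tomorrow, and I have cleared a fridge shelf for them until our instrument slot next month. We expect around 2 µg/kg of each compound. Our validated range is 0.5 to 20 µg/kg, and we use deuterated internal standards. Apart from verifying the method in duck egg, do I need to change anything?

Change the storage plan. In hens' eggs, a month at 4 °C can remove over half the metronidazole and about three quarters of the metabolite, whereas both keep for a month at −20 °C. Your internal standards go in at extraction, so they cannot compensate for anything lost before then. Freshly spiked controls will look fine too.

1. Homogenise each egg tomorrow and freeze it at −20 °C in single-use aliquots. This matters most, because freezing later saves only what is left. Try to borrow enough instrument time to assay a portion on arrival.

2. If you are forced to refrigerate, predict what will remain after a month. Multiply starting metronidazole by 0.40 and hydroxymetronidazole by 0.25. Your 2 µg/kg becomes roughly 0.8 and 0.5 µg/kg.

3. Compare both predictions with your quantification limits in duck egg. At a limit of 0.5 µg/kg, the metabolite has no margin, and weaker eggs could appear negative. You would need a more sensitive preparation, such as solid-phase extraction with concentration. Freezing should spare you that work.

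4. Prepare calibrants in blank duck egg, running from below the lowest prediction to above the starting level. For refrigerated eggs, 0.1 to 5 µg/kg would suit, provided you first validate that range.

5. Assay stored aliquots in replicate against fresh standards while there is still time to change methods. Divide the stored result by the arrival result to get your own retained fraction. Use the treated ducks' eggs, since spiked egg may behave differently.

That check is especially useful here. The factors rest on limited evidence from hens, and neither the loss rate nor the frozen stability can be assumed for ducks. Use the factors only for planning, never to scale up a result, and report storage time and temperature beside each concentration.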